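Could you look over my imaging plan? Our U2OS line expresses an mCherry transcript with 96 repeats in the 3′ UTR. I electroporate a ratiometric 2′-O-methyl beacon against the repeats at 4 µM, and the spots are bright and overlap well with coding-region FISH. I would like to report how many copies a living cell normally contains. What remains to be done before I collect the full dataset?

Revisit the 4 µM first. In some lines, loading at about 1.6 µM or above raises the target's mRNA and protein within a day. Your overlap cannot exclude this, since FISH would see any extra transcripts too. The evidence is narrow, so U2OS needs its own check.

1. Electroporate a series from 0.05 to 5 µM, fix at 5 hours, and repeat your FISH.
2. Find spots in each channel independently in 3D. Calculate matched/FISH spots, which exposes missed transcripts, and matched/beacon spots. Locate where detection levels off, using two-color FISH as the ceiling. Expect that ceiling to be roughly three quarters.
3. In parallel cultures at each dose, measure reporter mRNA by RT-qPCR and mCherry by flow cytometry, both at your imaging time and at 24 hours. Compare with cells electroporated without beacon.
4. Adopt the lowest plateau dose that shifts neither measurement. Try 0.4-0.8 µM first.

Then collect your counts between 30 minutes and 5 hours after loading, because by the next day the beacon may miss about half the transcripts.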